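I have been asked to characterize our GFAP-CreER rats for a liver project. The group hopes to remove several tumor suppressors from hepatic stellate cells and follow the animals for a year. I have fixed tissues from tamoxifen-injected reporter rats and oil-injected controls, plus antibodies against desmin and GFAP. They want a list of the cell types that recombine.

My two antibodies can't identify endothelium. In mice, GFAP-CreER can reach a few skin endothelial cells, enough for nearly universal angiosarcoma when Ptpn12 is lost alongside Pten and Trp53, although that pair alone causes no vascular lesions. That knowledge comes from one line, so I must measure our rats myself.

I'll add CD31 throughout, beginning with head, paw and perianal skin, however blank it looks. I'll find vessels first, then check their lining for reporter by confocal. Excluding 0.1% takes about 3,000 endothelial cells per site, across several animals, with none labeled.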